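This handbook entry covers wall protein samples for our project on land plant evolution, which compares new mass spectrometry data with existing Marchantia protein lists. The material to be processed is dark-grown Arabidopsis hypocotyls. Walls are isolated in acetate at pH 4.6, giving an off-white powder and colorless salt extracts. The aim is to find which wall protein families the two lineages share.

Acidic wall preparations need extra protection when the tissue darkens, as mature Marchantia does even with DTT. There, 10 mM tris(2-carboxyethyl)phosphine (TCEP) must join 20 mM DTT and polyvinylpolypyrrolidone before grinding, as later gel filtration leaves the pigment in the sample. Only Arabidopsis is processed here, and it stays colorless, so follow the standard procedure without TCEP.

1. Homogenize at 4°C in the usual 5 mM acetate buffer with 0.4 M sucrose and protease inhibitors. Low salt keeps ionically bound proteins on the walls.
2. Centrifuge, then repeat in 0.6 M and 1 M sucrose. Dense walls settle away from lighter cell contents.
3. Flush well with acetate on 25 µm mesh to remove sucrose and soluble contaminants.
4. Pulverize in liquid nitrogen and lyophilize, because fine powder extracts more evenly.
5. Treat twice with 0.2 M calcium chloride and twice with 2 M lithium chloride in acetate. These salts displace ionically held proteins, although covalently linked ones stay put.
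6. Pool, desalt and inspect by SDS-PAGE, so that degraded samples are caught before they use instrument time.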